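You might hastily award "best surfactant producer" to the bacterial colony with the widest halo on oil-misted agar. Yet halos also reflect how far molecules travel. A strain with a smaller halo can yield the strongest extract, probably because its poorly soluble peptides stay put.

Psychologists risk a similar mistake when they count choices of the poorer option as exploration. After rewards switch, that option is usually the old favourite, so creatures of habit look adventurous. Both scores collect points from an unintended source.

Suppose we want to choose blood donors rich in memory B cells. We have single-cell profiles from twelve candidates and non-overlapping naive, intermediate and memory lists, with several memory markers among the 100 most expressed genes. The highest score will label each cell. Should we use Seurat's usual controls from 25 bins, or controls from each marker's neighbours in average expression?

Again, rivals differ on a side property that can earn points. Here it is transcript abundance, in place of mobility or habit. Seurat's top bin spans a huge range, so its highest markers have too little subtracted. Memory can then win even in naive cells, and we might recruit the wrong donors.

Take the second route, Adjusted Neighborhood Scoring, by default, because keeping lists separate doesn't remove their offsets. Pool all donors, order genes by mean log-normalized expression, and discard markers in the top 50. Match each remaining marker to the window of 100 non-signature genes closest in average expression. Label cells by whichever list most exceeds its controls on average.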